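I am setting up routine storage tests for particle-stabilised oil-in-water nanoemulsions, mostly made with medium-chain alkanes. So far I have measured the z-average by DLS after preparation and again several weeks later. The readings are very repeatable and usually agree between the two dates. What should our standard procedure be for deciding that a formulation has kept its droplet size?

Above all, track the width of the size distribution with a technique that sorts droplets before detecting them. Slightly soluble oils can ripen while the z-average hardly moves, and good repeatability offers no protection against that.

Use analytical centrifugation on day zero and every week afterwards. Try 1% v/v emulsion, 2 mm cells and a stepped run from 500 to 4000 rpm. Obtain sizes from d = √[18ηv/(Δρa)], where v is creaming velocity, η aqueous viscosity, Δρ the oil–water density difference and a centrifugal acceleration. Plot the volume-weighted cumulative distributions together. Call a formulation unchanged only if its standard deviation and mean stay within replicate scatter and no coarse tail or extra population develops.

Back this up with DLS polydispersity, optical microscopy and a squalane control, which should barely ripen at room temperature. When DLS is your only instrument, treat a clear polydispersity rise as broadening. The mismatch is established for only a few copolymer-stabilised systems, so run both techniques to learn how yours behave.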